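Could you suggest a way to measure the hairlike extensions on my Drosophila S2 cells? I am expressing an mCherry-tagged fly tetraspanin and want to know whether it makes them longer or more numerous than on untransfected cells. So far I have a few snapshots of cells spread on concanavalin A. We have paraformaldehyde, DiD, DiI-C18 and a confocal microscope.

Most people would fix both groups and trace DiI. However, DiI can leave induced tubules partly unlabeled, shrinking the very difference you want. That evidence comes from one protein, so check any dye, including DiD, against a spectrally separable tag.

Trace mCherry instead, giving controls an mCherry-tagged surface membrane protein that does not tubulate. For a common stain, combine those red constructs with NBD-C6-sphingomyelin, which fills tubules more completely.

First, measure both groups in mCherry alive and again after fixing, since paraformaldehyde can destroy or shorten extensions. If number or length drops, collect your data live.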